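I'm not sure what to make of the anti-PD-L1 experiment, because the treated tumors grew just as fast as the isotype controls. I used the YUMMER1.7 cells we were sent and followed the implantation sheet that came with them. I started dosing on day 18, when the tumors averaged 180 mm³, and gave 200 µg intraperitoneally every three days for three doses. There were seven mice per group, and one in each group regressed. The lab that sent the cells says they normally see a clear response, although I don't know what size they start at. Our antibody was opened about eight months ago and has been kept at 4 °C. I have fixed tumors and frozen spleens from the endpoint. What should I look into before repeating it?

The late start is my best bet. YUMMER1.7 responds best when treated early, and by day 18 at 180 mm³, three doses may be too little. Ask the sending lab for their starting day and size, antibody clone, schedule and mouse sex, and whether they actually use anti-PD-1. One regression per group fits this line's occasional spontaneous rejection.

Antibody is the next suspect, though eight months at 4 °C is usually fine if it stayed sterile and undiluted. Confirm it's a blocking anti-mouse clone such as 10F.9G2, look for precipitate, and compare it with a fresh lot by staining cells treated overnight with interferon gamma. That also checks PD-L1 induction, and adding an MHC I stain helps test the less likely possibility that the line has drifted. If induction fails or mycoplasma is positive, get an early vial.

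Stain your fixed tumors for CD8. Plenty of T cells would fit treatment coming too late, while very few in both groups points toward the cells or hosts. The spleens are unlikely to settle anything.

For the repeat, randomize around day 7 at 50 to 100 mm³ and give 200 µg every three days for five or six doses, with 10 to 12 males per group, since the line is male. Add anti-CTLA-4 plus anti-PD-1 as a positive control. If only that works, suspect your antibody or weak monotherapy activity.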